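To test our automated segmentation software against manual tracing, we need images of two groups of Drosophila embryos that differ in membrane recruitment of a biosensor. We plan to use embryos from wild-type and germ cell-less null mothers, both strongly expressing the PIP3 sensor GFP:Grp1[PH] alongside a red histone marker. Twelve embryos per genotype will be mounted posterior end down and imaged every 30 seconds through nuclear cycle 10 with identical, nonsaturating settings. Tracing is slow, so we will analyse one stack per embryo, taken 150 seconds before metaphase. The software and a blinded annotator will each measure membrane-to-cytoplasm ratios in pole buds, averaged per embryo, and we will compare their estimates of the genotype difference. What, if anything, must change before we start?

Your comparison needs two groups with a visible difference in membrane signal, measured by both methods on the same images. Germ cell-less normally suppresses Torso signalling at the posterior, so I would expect its loss to raise PIP3 and sensor recruitment there. The size of that difference is uncertain, but you do not need to know it beforehand.

The ratio actually reports GFP near a boundary relative to GFP inside. Folded membrane or two touching buds can raise it without extra PIP3, while blur in a shallow bud can lower it. Mutant buds may be flatter, so shape could contribute to the genotype difference. That would complicate a claim about lipid concentration, but both methods see the same shapes, and a software error that depends on shape is something your test should expose.

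Strong expression could hide a difference by filling the cytoplasm with unbound sensor, or by sequestering some PIP3. However, both groups carry the same sensor, bright images help tracing, and your settings avoid clipping. I see a risk of reduced contrast, but too little reason to rebuild the stocks. The red histone is spectrally and spatially separate from the membrane signal, and helps keep nuclei out of the cytoplasmic measurement.

A more serious problem would be having nothing to trace, since these mutants largely fail to make pole cells. They do initially form buds, though, and you are sampling before those would pinch off. Aligning to metaphase also limits differences due to cell cycle stage, with 30-second frames locating your time point adequately. One stack is enough for that purpose, and averaging within each embryo correctly gives twelve independent values per genotype, each measured both ways.

I would start as planned, with nothing changed in the design. Just fix beforehand a common rule for which buds and cytoplasmic regions count, including shallow buds, and inspect the paired differences for each embryo, since matching genotype estimates can conceal a constant bias. I am confident this is a fair test of the software, and moderately confident that the genotypes will separate clearly with twelve embryos each.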